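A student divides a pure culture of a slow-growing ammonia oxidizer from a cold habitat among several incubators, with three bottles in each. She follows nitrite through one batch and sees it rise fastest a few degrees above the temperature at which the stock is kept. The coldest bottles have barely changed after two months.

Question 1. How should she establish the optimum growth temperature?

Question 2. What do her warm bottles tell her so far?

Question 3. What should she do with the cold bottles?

Answer 1. She should carry the leading temperature, its neighbors and a stock-temperature control through at least three passages, always transferring at the same nitrite concentration and dilution. Each bottle's rate is the slope of ln(nitrite) against time during exponential growth. She should reject temperatures where rate or final nitrite keeps falling relative to the control, adding passages if unsure. The fastest stable temperature is the optimum.

Answer 2. They show initial activity only. Such an organism can start fastest at a temperature it cannot sustain and still be slowing in the third passage. One batch can therefore overstate both the optimum and the upper limit, and one subculture may not settle the matter. The evidence comes from a single strain, so if her rates hold steady, her first answer stands.

Answer 3. She should allow them a year or more, sampling every two to four weeks. Small nitrite gains need checking against uninoculated medium and for evaporation, and a claim of growth there warrants cell counts.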